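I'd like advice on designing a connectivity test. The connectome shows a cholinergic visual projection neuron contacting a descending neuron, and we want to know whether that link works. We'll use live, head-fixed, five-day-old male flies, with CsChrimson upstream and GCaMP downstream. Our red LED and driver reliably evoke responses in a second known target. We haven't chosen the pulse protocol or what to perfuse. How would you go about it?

Most people would worry first about getting enough light into the head, but your second target shows that the presynaptic cells can be driven.

I'd think harder about testing one link while it is embedded in a working network. What a receiving cell displays is whatever excitation survives the inhibition acting on it, and sometimes none does. That balance differs between cells, so one target can respond strongly while its neighbour shows nothing. If your descending neuron is being restrained by other circuits, you could try several pulse patterns, see no calcium rise, and wrongly dismiss the connectome's prediction.

Inhibition can conceal the entire response of a real connection in a live fly, so plan two bath conditions from the outset. Begin in carbogenated saline, imaging the dendrites at the contact site. Give four 5 s trains of 10 ms pulses at 40 Hz, 20 s apart. If nothing appears, apply 150 µM picrotoxin and 50 µM CGP54626 for 15 minutes. Together they block GABA-A receptors, GABA-B receptors and glutamate-gated chloride channels. Repeat the stimulation with the drugs present, and also try raising picrotoxin to 300 µM, which can enlarge the response.

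Disinhibited neurons become active on their own, so put males lacking the CsChrimson driver through the same treatment. Accept only responses that follow the light and are missing from those controls, and report the saline result alongside them.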